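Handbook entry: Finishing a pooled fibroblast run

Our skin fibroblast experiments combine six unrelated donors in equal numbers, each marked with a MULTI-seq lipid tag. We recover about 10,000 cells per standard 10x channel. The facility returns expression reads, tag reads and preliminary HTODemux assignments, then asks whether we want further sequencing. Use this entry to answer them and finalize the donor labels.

1. Above roughly 100 tag counts per cell, defer further sequencing unless the library is noisy. Excess depth can make HTODemux and GMM-Demux discard progressively more singlets as doublets.

2. Reassign cells with deMULTIplex2 or CellBouncer's demux_tags, because both tolerate a wide range of depths.

3. Calculate expected doublets from loading, since reads cannot create them. At 0.8% per 1,000 cells, our total is 8%. Multiplying by one minus the sum of squared donor shares leaves about 6.7% detectable.

4. Run HTODemux and the new caller on fixed barcodes, using all reads and three random draws at each of several fractions from 0.1% to 50%. Doublets rising past 6.7% signal overcalling. We measure this because the evidence is too thin to supply an optimum.

5. Compare calls with the consensus of several genotype demultiplexers. A supposed mixed-donor doublet containing one genotype is probably a good cell.

6. Look for missing doublets and surplus unassigned cells after any switch. Doublets can slip through hashSolo or hashedDrops at confident.min=0.5, whereas default hashedDrops can leave singlets unlabeled.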